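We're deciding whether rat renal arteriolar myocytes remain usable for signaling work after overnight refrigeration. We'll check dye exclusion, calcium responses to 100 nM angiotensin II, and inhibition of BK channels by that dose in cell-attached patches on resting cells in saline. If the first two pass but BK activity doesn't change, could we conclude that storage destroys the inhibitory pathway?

That verdict would rest on a condition that scarcely exercises the pathway, and unexercised machinery looks much the same whether intact or broken. Yeast storing fat only as steryl esters make so few droplets at 30°C that losing a key assembly protein looks mild. Warming exposes the defect, probably partly by increasing the fat load.

Your resting channels likewise give too few openings, and angiotensin's calcium rise counters its inhibition. Even fresh cells appear unresponsive, so you could discard good preparations.

Test fresh and stored cells with calcium already held high: 1 µM ionomycin in a bath with 1.8 mM CaCl2, a stable plateau, then angiotensin II in continued ionomycin. That provides activity and pre-empts the calcium rise, while sparing signaling that chelation might block. Blame storage only if fresh cells show clear inhibition and stored ones don't.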